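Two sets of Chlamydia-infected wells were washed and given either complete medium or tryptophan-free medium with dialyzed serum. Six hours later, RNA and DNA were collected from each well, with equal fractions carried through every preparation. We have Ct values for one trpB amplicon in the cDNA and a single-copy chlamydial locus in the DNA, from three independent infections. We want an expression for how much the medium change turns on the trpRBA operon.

A hasty comparison of trpB Ct values alone would confuse expression with bacterial number, because deprived cultures may hold fewer genomes. The correction follows from how the signal arises.

1. A reaction starting with N templates contains N × 2^c copies after c cycles, assuming doubling. It crosses a fixed threshold T at cycle Ct, so N = T × 2^(−Ct). Check with dilution curves that efficiency is 95–105%, and use reactions without reverse transcriptase to exclude DNA carryover.

2. The trpB cDNA input is proportional to the genome count G multiplied by the transcripts per genome, E. The DNA input is proportional to G alone.

3. Dividing cancels G and gives E = k × 2^(CtDNA − CttrpB), where k collects recovery, reverse transcription and threshold factors.

4. Identical handling makes k approximately equal between conditions. Define ΔCt = CttrpB − CtDNA. Fold induction is then 2^(ΔCtfed − ΔCtdeprived).

5. Calculate that exponent for each infection, find its mean and confidence interval, and convert these to fold changes.

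Is the treatment strong enough for this quantity to be meaningful? That concern arises when the question is whether RNA falls off downstream of tryptophan codons. Medium withdrawal can induce trpRBA without producing ytgCR polarity, probably because lifting repression takes a milder shortage than depleting charged tRNA. A negative polarity result therefore needs harsher treatment and its own positive control.

Here the requested quantity is trpRBA induction itself, which withdrawal readily produces. Nothing in the derivation uses it as a stand-in for another response, so the two existing conditions suffice, without indolmycin or interferon-gamma. Induction can reach about a hundredfold, corresponding to an exponent between six and seven. Report the calculated value as the change in trpB RNA per genome after six hours of withdrawal.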